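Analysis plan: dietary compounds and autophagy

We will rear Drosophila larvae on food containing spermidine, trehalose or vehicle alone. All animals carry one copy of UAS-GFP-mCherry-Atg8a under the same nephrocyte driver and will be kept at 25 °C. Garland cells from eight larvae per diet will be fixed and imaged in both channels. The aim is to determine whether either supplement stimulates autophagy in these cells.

The primary outcome will be background-subtracted, whole-cell mean GFP, averaged per larva and divided by the mean of vehicle-fed larvae. Values below one will be interpreted as increased autophagy. We will not score puncta or red/green ratios, because garland cells appear to destroy the reporter too quickly to show large labeled vesicles, and their mCherry signal is erratic.

Since experience differs between laboratories, we will first verify that Tor RNAi lowers GFP and Atg5 RNAi raises it. Larvae expressing plain GFP will receive each diet to check for altered protein production.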